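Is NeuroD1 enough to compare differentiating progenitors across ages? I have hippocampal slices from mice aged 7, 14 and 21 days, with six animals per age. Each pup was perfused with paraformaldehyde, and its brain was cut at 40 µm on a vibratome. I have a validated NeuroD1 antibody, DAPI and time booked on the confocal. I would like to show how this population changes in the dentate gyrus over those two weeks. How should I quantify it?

Most people would start by staining for NeuroD1 and counting positive nuclei, and that is the right approach for your material.

The time to distrust NeuroD1 is when postnatal slices are kept alive in culture and then homogenized for RNA. Its bulk mRNA can sit near the starting value for a fortnight although granule cell production has fallen about 90%. Untreated cultures are better followed with DCX and Hes5, which drop by around half in three days and later to 20–30% of baseline. Your pups were perfused before any slicing, so all their development took place in the animal. You are using NeuroD1 as a cellular marker in vivo, where it remains valid.

1. Take a regularly spaced series through each hippocampus, such as every sixth section from a random start, and code the slides so that you count blind.

2. Block, permeabilize and stain all ages together with NeuroD1 and DAPI. Include a section without primary antibody to assess background.

3. Collect z-stacks at constant settings. Cover the hilus as well as the subgranular zone and granule cell layer, because progenitors are more widely distributed in young pups.

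4. Set a rule for positivity before counting. Score clearly labeled nuclei, since older granule cells can stain faintly.

5. Count with an optical fractionator. The estimated total is your count divided by the product of the section, area and thickness sampling fractions. Totals are useful here because the dentate is growing, which can change density even when cell number stays the same.

6. Compare ages using one value per mouse, accounting for shared litters.

Report the result as the number of NeuroD1-positive differentiating cells per dentate gyrus at each age. You have no reason to replace your marker.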